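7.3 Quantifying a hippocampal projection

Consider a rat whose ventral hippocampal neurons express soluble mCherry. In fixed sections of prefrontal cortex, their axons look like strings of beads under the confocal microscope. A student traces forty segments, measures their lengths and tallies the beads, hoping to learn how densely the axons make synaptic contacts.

Beads appear wherever an axon widens, whether around a synapse, a mitochondrion or a hollow thickening. Size does not reliably distinguish these, and synapses between beads escape notice.

For N beads along length L, bouton density is therefore p × N / (s × L). Here p is the synaptic fraction of beads, and s is the optically detected fraction of presynaptic sites. No universal values exist: laboratories obtain different answers, possibly because of pathway or technique. Determine both by electron microscopy of your own imaged axons, or present N / L as raw varicosity density with a sensitivity range stating the assumed p and s.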